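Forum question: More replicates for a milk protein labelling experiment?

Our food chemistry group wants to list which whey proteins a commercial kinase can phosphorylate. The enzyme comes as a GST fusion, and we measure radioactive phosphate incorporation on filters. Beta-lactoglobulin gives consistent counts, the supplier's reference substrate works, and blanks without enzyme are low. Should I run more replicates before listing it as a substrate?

Best answer: Spend the effort on enzyme without GST. A fusion preparation may reproducibly phosphorylate an extra protein while acting normally on the reference, so neither replicates nor your controls settle this. Cleave off and remove the tag, or buy a His-tagged version. Test it beside the fusion on both substrates, at matched molarity and time, keeping incorporation linear. Divide blank-corrected whey protein counts by blank-corrected reference counts. Matching ratios argue against a tag effect. If only the whey signal disappears, credit the fusion preparation and leave the protein off your list.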